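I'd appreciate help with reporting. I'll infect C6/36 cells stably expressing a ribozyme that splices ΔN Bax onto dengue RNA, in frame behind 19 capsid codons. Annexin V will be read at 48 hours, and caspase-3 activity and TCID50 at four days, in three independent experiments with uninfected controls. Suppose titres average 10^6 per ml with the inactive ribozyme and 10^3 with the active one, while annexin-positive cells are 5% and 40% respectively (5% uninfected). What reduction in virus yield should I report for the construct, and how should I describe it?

Let's put the two titres side by side: 10^6 divided by 10^3 is a thousandfold. Before we report that, we should ask whether the active line might simply be too sick to grow virus, perhaps through Bax expression without splicing. That would take severe background toxicity, yet uninfected cells are only 5% annexin-positive. Provided that figure includes the active line, we can dismiss it. Infected cells with the inactive ribozyme are also at 5%, so the extra death needs both infection and catalytic activity.

Next, can 40% annexin-positive cells be squared with a 99.9% fall in virus? Removing 40% of producers once would give less than a twofold drop. But annexin is a snapshot at 48 hours, while the titre reflects several rounds of infection over four days. If infected cells die before releasing much virus, the loss compounds with every round, so the figures are compatible. Losing those cells is the intended action, and we should not normalise it away.

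Finally, splicing both creates the Bax message and severs the viral RNA. Either could reduce yield, and the inactive ribozyme loses both functions. This leaves the construct's overall effect intact, but we would need an active ribozyme carrying a harmless exon to say how much is due to apoptosis.

We should report a 3 log10 reduction (1,000-fold, or 99.9%) in infectious yield at four days relative to the inactive ribozyme, using mean log titres and their interval across the three experiments. We can describe it as suppression that depends on ribozyme activity, accompanied by an infection-dependent rise in annexin-positive cells from 5% to 40% at 48 hours. If caspase-3-like activity rises too, that supports the intended induction of apoptosis. With 10^3 TCID50 per ml remaining, the suppression is strong but incomplete.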